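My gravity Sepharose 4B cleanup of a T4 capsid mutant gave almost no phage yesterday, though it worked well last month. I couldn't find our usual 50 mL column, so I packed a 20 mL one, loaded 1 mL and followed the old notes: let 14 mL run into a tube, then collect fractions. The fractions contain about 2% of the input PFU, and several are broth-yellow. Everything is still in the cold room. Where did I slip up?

Your phage is almost certainly in that first 14 mL tube, so don't throw it out. The slip was using the 50 mL column's volumes on a 20 mL bed. T4 is too large to enter Sepharose 4B and comes out in the void volume, about a third of the bed. That is around 15 to 17 mL on your usual column, but only 6 to 7 mL on this one. By the time you started collecting, the phage had passed, and you caught its trailing edge followed by the small, yellow broth components.

Mix that tube gently and titer it alongside the input, if you have any left. Full recovery would give about one fourteenth of the loaded titer, and anything over half of the total PFU is a reasonable result. A day or two in the cold in a normal phage buffer should have done little harm. A spot dilution series will tell you by tomorrow.

If the phage is there and the liquid is colorless, it may be clean enough to use as it is, though it will contain more host material than a narrow peak would. If you need it cleaner or stronger, bring it down to about 1 mL in a 100 kDa centrifugal concentrator at low speed, without letting the membrane run dry, and rerun it. Try a small portion first, since a capsid mutant may be more fragile than wild type.

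For the rerun, wash the column with two or three bed volumes of buffer, then collect 0.5 to 1 mL fractions from the moment you load. Expect the peak at around 6 to 9 mL. You can find it quickly by A260, or by faint opalescence if the titer is high, and confirm by spotting before you pool.

In the unlikely event that the tube has little phage, retiter the input, then resuspend and plate a little resin from the top of the bed, where aggregates would lodge.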